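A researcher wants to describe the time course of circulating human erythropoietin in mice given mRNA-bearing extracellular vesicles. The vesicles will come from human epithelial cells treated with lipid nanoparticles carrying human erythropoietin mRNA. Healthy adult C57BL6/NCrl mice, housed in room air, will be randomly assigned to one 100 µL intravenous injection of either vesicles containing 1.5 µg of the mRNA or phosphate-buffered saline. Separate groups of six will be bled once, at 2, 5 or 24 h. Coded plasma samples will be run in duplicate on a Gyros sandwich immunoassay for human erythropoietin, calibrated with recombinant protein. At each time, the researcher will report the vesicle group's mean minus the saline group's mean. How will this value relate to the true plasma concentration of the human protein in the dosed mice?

Following the protein from its source, the mRNA is translated in whichever cells take up the vesicles, and erythropoietin is secreted into the blood. Some binds receptors or is cleared, but those losses determine the true plasma concentration and are not measurement errors. The producer cells also make erythropoietin, so some ready-made protein could accompany the vesicles. That matters if you attribute the early signal to translation in the mouse, but it is still circulating human protein. Any sealed inside vesicles could escape detection, although this should be minor for a secreted protein.

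At the assay, the main question is whether mouse erythropoietin contributes, since the two proteins are similar. Subtracting the saline mean removes that contribution provided it is the same in both groups. Dosing could suppress the mouse's own hormone, causing slight oversubtraction. However, healthy mice in room air have low baseline levels, a human-directed sandwich assay generally detects the mouse protein weakly, and red cell mass changes little in 24 hours. Each mouse is bled only once, so earlier sampling cannot stimulate production either. The error is limited to a fraction of an already small background and would matter only near the assay's lower limit.

Finally, protein made in mouse tissues may be glycosylated differently from the recombinant calibrator. That can alter antibody binding somewhat, but nothing here suggests a large bias. Erythropoietin is soluble and stays in the plasma when the cells are spun out, and the saline samples supply a suitable matrix background.

The difference should therefore be a good estimate of the true mean plasma concentration of human erythropoietin at each time, within ordinary calibration accuracy. You can report it as planned, marking any time point below the quantification limit as such.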